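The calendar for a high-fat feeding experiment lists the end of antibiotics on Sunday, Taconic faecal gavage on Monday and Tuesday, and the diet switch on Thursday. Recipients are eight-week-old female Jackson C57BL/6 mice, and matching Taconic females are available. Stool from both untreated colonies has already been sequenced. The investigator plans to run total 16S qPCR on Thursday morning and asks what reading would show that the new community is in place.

Thursday falls four days after antibiotics end, about when total 16S copies recover even without a transfer. No qPCR total can therefore establish engraftment.

A useful measure must separate the two sources of bacteria. A donor marker should be both more abundant and more often present in untreated donors than in untreated recipients. Call those donor-to-recipient ratios A and R. Multiplying them and taking logarithms gives S = log2(A) + log2(R). With adjusted differential-abundance P below 0.05, use S above 4 for donor markers and below −4 for native markers. Success means nearly donor-level counts of the former and few of the latter.

Those counts depend on delivery. After faecal or caecal gavage they climb for about a week, overshooting Thursday. With co-housing they approach donor levels in about a day, possibly through continual eating of fresh faeces. Hence, pair each recipient with one Taconic female on Monday and verify by sequencing.

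Nothing here guarantees symmetry. Gavage can fail when colonies exchange roles, so pilot each direction for four weeks. Co-housing is not a proven remedy.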